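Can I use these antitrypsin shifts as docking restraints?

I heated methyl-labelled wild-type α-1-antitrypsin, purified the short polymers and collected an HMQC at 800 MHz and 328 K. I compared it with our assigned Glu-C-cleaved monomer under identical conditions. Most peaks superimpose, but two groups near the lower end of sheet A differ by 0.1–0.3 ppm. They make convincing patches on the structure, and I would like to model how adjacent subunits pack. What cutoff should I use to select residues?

Best answer: Hold off on docking until you have a monomer cleaved by chymotrypsin. Your patches have the position and size expected from the reference alone.

Glu-C opens the loop between P5 and P4, whereas chymotrypsin opens the canonical P1–P1′ bond. Your monomer's inserted strand therefore lacks four residues, and the surrounding methyls sense the gap. No cutoff can separate that effect from a contact, and a melting curve or a similar crystal structure cannot dismiss it.

Set aside much more labelled protein than the NMR tube needs, because a lot will end up covalently attached to chymotrypsin. Check your enzyme's activity in a small digest. Then incubate bovine chymotrypsin with about 1.5 molar equivalents of antitrypsin overnight at 37 °C, and quench with a cocktail containing serine protease inhibitors.

Load the mixture onto an anion exchanger in 20 mM Tris, pH 8.0, and run a gradient from 0 to 1 M NaCl. Let SDS-PAGE guide your pooling so that you leave out complex and uncut protein. You can check the cleavage position by mass spectrometry. Exchange into the polymer buffer and acquire at 328 K again.

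Your existing assignments are still useful. Transfer them to the new monomer and the polymer, beginning with peaks no more than 0.05 ppm apart in ¹H and allowing larger movements only where the structure explains them.

Now calculate Δδ = √[ΔδH² + (ΔδC/4)²] for the polymer against each monomer, and colour the structure both ways. Valines 145, 173, 311 and 321 make good checkpoints. If the patches disappear with the new reference, they arose from the short strand and must not become restraints.

For small heat-induced polymers, expect an almost perfect overlay. That would establish the conformation of each subunit, while giving only indirect information about their connection.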